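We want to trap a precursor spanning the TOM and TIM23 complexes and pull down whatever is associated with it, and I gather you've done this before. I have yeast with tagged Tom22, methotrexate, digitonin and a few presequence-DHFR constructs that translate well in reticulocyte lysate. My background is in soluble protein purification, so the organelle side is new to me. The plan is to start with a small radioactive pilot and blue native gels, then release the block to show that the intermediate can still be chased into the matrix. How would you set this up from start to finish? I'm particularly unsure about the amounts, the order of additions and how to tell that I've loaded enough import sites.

I'd use b2(167)Δ-DHFR if you have it, since it lacks the sorting signal and is long enough to span both membranes.

Per 100 µl, use 50 µg mitochondria in standard import buffer with 2 mM each of ATP and NADH. Preincubate 5 to 10 µl labelled lysate with 5 µM methotrexate for five minutes, then add it to mitochondria also containing methotrexate. Import for 15 minutes at 25 °C, chill, spin and wash. Include controls without methotrexate, with valinomycin and with untagged Tom22.

Skip the ammonium sulfate and urea step in some import protocols. DHFR must be folded to bind methotrexate, and the treatment can also lower import with strong presequences such as Su9 or Oxa1, probably by removing the lysate's targeting factors.

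Solubilise in 50 µl of 1% digitonin buffer for 20 minutes on ice, clarify, and run a 3 to 13% blue native gel. Look for a band above TOM that requires both methotrexate and potential. For pulldowns, wash in 0.3% digitonin and blot for Tim23.

Chase before solubilising: wash twice without methotrexate, re-energise and incubate for 10 to 30 minutes, looking for protease-protected product. Release is often inefficient, so fall back on the more reversible arrest with NADPH and dihydrofolate.

Lysate supplies only tracer amounts and won't fill the sites. For the preparative run, titrate purified, folded precursor from about 1 to 20 µg per mg mitochondria until Tim23 recovery plateaus and import of a second, labelled precursor is blocked. Most TOM will remain free because it outnumbers TIM23.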